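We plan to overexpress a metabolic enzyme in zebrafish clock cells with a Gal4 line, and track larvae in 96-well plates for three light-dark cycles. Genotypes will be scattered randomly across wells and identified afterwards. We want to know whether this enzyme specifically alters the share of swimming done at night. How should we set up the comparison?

Best answer: Uneven lighting across the plate is the usual concern, but randomising wells handles it.

Notice instead that you are adding bulk along with a particular activity, and bulk can have consequences whatever it contains. Lipid-protein disks used to deliver signals to mouse blood progenitors can increase cell numbers even when empty, for unknown reasons. Your equivalent of the disk is the burden of making extra protein, so comparison with non-expressing siblings could exaggerate the enzyme's role.

In flies, unrelated proteins driven by tim-Gal4 can shift day/night activity despite normal period and rhythm strength, which driver-only and UAS-only controls cannot reveal. In fish this is only a suspicion, so check it. Cross your driver to two unrelated lines, such as lacZ and luciferase, matching background and copy number. Track them alongside your enzyme larvae and all single-transgene controls. Call a shift specific only if it differs from both unrelated proteins and from those controls.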